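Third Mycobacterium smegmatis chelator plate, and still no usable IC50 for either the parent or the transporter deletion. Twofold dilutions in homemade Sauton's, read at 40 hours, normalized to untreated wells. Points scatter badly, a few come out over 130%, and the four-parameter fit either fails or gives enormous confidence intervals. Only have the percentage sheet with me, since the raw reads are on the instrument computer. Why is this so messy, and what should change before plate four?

My best bet is clumping. M. smegmatis aggregates and forms pellicles in Sauton's, so OD depends on what sits in the light path. Add 0.05% tyloxapol to the preculture and assay, since it lasts better than Tween 80, which the cells break down. Wash mid-log cells, let clumps settle for ten minutes, and inoculate from the top at about OD 0.005 to 0.01.

Next I'd suspect the untreated wells. If they barely grew or sat on an evaporating edge, dividing by them inflates both the percentages and the noise. Fill the perimeter with water, spread six untreated wells per strain across the interior, and subtract medium blanks. Read when controls reach mid to late exponential growth, rather than automatically at 40 hours.

The range may also miss the transition, and a four-parameter fit struggles without both plateaus. Sauton's contains plenty of iron and citrate, which complicate chelation, and zinc is often just whatever contaminates it. Use one batch, check its pH, add a known amount of zinc (say 1 µM), and match solvent across wells.

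You can start diagnosing by putting your percentages back into plate layout. Random disagreement between replicates suggests clumps, edge or row patterns suggest evaporation or pipetting, and a plateau near 130% suggests low controls. If the highest doses never approach zero, extend the range. A bump at the same dose on all three plates could be real stimulation. When you get the raw reads, check that controls were at least about 0.2 above blank.

Make plate four a range finder, with both strains in triplicate across eight threefold dilutions, and look at the wells before reading. Then narrow to twofold steps and fit with the top fixed at 100%, fixing the bottom at zero only if inhibition is complete. If OD still scatters, switch to resazurin, or compare the strains by spotting tenfold dilutions on chelator agar.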